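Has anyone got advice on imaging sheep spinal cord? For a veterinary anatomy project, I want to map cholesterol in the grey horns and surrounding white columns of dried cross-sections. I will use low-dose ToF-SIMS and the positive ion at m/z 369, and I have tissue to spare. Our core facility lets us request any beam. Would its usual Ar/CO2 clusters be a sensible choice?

Request water clusters, since you need the horns. The warning comes from dried mouse brain on the J105, where 70 keV Ar/CO2, though milder than 40 keV C60, produces fewer cholesterol counts and scarcely shows cerebellar grey matter. C60 is inconsistent across labs and can also leave grey matter dark, whereas water shows it clearly.

To verify this for sheep cord, give adjacent fresh spots in a spare horn equal doses of water and Ar/CO2 in positive mode. If water's margin is far larger than spot-to-spot scatter, Ar/CO2 is undercounting, so map your cords with water.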